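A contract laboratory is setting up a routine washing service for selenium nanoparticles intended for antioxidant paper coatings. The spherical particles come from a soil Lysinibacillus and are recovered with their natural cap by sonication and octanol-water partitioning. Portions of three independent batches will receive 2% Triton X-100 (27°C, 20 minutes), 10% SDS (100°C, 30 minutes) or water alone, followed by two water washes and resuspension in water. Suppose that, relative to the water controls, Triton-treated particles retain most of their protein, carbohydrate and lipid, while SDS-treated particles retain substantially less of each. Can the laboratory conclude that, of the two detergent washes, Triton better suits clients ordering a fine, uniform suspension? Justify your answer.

We have measurements of how much cap remains, while the clients care about particle size and dispersion, so we need to see whether one predicts the other. Three batches and water controls make the compositional difference credible. The natural cap can also stabilize selenium particles sterically and electrostatically, which makes it tempting to favour the wash that preserves it.

Now we follow what each treatment could do. Hot SDS strips biomolecules and might leave bare particles that aggregate. Heating to 100°C can also encourage amorphous selenium to crystallize and coarsen. However, SDS can adsorb to the surface or the remaining protein and supply negative charge, and two water washes need not remove it all. It may also dissolve organic material that glues particles into clusters. We could therefore end up with less cap and a finer suspension, though results differ between laboratories on whether particles keep their size after SDS.

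Triton is just as ambiguous. The retained material might form a protective layer around each sphere, or a shared matrix holding many spheres together. Bulk protein, carbohydrate and lipid assays would look much the same in either case. Nor does the spherical starting shape tell us whether the particles remain separate after pelleting and resuspension.

The difference in temperature and time prevents us from attributing the result to the detergent alone, but that is harmless when we are choosing between two complete procedures. What matters is that either ranking of suspension quality fits the observations.

So we cannot conclude that Triton better suits these clients, only that it better preserves the cap, and recommending it now risks selling the more aggregated product. We should compare size distributions and polydispersity by dynamic light scattering for all three treatments across the three batches, in water at matched concentration, both after resuspension and after a typical delivery interval, and choose the wash on that basis.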